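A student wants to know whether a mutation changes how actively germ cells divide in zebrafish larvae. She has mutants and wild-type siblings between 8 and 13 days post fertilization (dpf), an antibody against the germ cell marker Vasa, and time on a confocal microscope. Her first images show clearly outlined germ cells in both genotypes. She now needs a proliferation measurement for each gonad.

**1. The usual approach is to soak larvae in EdU. What is wrong with it here?**

At these ages, multiplying germ cells can stay entirely unlabeled while most somatic gonad cells label. Bright soma therefore cannot validate a germline negative. Poor incorporation is suspected but unproven. Results differ between labs, so she should test any EdU protocol on wild-type germ cells whose numbers are rising.

**2. What should she do instead?**

She should stain for phospho-histone H3 (pHH3), which requires no uptake.

- Fix overnight in 4% paraformaldehyde at 4°C, then hold in methanol at −20°C for at least 16 hours.
- Rehydrate, bleach if necessary in 3% H2O2 with 0.5% KOH for 10–15 minutes, and digest with proteinase K.
- Block for one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
- Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
- Develop pHH3 with an HRP secondary and fluorescent tyramide. Add a fluorescent secondary for Vasa at 1:500, and DAPI.
- Image entire gonads in steps of 5 µm or less, counting each cell once.

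She should first titrate digestion, primary antibody and tyramide time on spare wild types against a no-primary control, then keep them constant.

**3. How should she score and interpret the images?**

She must count germ cells with pHH3 throughout the nucleus, because scoring only metaphase and anaphase misses prophase. With amplification, roughly half of wild-type germ cells may score at 10 dpf, though far fewer do at 8 dpf, so stages must match.

Each gonad's index is 100 × positive germ cells / all germ cells. It may include G2 cells, so it is neither a division rate nor comparable with somatic EdU percentages. She should confirm differences with germ cell counts at 8, 10, 12 and 14 dpf, allowing a lag of about two days, and check death by TUNEL.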